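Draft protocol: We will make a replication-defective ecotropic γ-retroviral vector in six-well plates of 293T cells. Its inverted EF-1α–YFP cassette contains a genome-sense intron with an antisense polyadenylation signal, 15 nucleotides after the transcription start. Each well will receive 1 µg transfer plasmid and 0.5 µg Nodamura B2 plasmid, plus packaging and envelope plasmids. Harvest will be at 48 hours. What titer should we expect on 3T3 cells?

Comments: The draft both removes an obstacle and compensates for it. Gains from such measures cannot simply be summed. When removal succeeds, compensation contributes only whatever else it happens to do to the system.

The obstacle here is double-stranded RNA. Early termination inside the intron removes it, and on its own gives about one to a few million transducing units per mL. B2 is the compensation, and in this setting its remaining effect is harmful, perhaps because it binds genomes that would otherwise be packaged. Expect less than the intron alone would deliver, by a margin you would have to measure. You could easily blame the shortfall on a sound construct.

B2 should therefore come out of this protocol:

1. Replace the 0.5 µg of B2 plasmid with empty plasmid, keeping B2 for inverted cassettes that lack the insert.
2. Harvest even if the producers look dark, since the insert should nearly abolish their YFP.
3. Using wells under 20% positive, calculate titer as positive fraction × cells seeded ÷ mL of supernatant.
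4. If titer remains low, inspect the backbone for splice sites on either side of the packaging signal, and move to one without them.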